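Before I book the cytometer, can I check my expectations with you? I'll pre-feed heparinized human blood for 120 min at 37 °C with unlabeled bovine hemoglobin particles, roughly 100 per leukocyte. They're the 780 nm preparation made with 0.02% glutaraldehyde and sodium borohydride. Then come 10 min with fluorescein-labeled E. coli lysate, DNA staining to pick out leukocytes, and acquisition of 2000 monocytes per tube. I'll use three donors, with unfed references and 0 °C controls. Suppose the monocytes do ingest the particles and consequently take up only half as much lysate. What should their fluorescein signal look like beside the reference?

I start with what the detector sees, which is all the green light from a monocyte under 488 nm excitation. That includes ingested fluorescein, lysate stuck to the surface, cellular background and anything the particles emit.

My first concern is that glutaraldehyde-crosslinked protein can fluoresce green, so ingested particles could replace some of the lost signal. To erase a halving, though, they would have to supply half the brightness of a reference monocyte full of labeled bacterial material. Your glutaraldehyde concentration is low, borohydride reduces the conjugated imines behind much of that fluorescence, and heme quenches nearby emitters. I would expect a small background shift at most.

Could hemoglobin instead absorb the light and mimic reduced uptake? As a rough estimate, one 780 nm particle absorbs a percent or two of the blue-green light crossing it, and even dozens would cover only part of the cell. That falls far short of a twofold loss. Free particles are diluted away during processing and acquisition.

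If the particles were never ingested and otherwise left the cells alone, I would expect fed and unfed monocytes to look alike, provided both spent the same 120 min at 37 °C. A real halving should be easy to distinguish from that.

So I expect the fed monocytes to show about half the reference fluorescein intensity after background subtraction, a leftward shift of roughly 0.3 log units, while remaining well above the 0 °C controls. The percentage of positive cells may barely change, so I would compare intensities within each donor. A particle-fed tube kept at 37 °C without lysate would give you the exact background to subtract. I would go ahead and book the cytometer.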